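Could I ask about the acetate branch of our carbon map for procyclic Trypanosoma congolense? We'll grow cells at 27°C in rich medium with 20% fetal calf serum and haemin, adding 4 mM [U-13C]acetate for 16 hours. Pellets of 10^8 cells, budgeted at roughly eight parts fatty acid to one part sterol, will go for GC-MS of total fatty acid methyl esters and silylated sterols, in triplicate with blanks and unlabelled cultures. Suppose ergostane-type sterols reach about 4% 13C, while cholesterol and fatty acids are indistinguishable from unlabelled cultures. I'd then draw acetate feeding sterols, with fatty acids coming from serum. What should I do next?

Your two arrows rest on different kinds of evidence, so they are worth taking separately. Silylation adds carbon and silicon isotopes that inflate the heavier sterol peaks, but your unlabelled cultures carry the same additions, and unchanged cholesterol argues against a general artefact. Acetate at 4 mM is a nutrient as well as a tracer and might boost its own use, but that affects the size of the flux without undermining the route. The modest enrichment is also plausible, since leucine, threonine and glucose can supply unlabelled carbon. The sterol arrow looks sound.

The serum is harder to dismiss. Besides supporting growth, it loads the cells with unlabelled lipid. For sterols this does little harm, because chromatography separates imported cholesterol from the ergostanes that the parasite makes. For fatty acids there is no such separation: imported and newly made stearate run as one peak, so any label is diluted by everything scavenged.

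Your budget shows how much that could hide. An enrichment of 4% is about three points above natural abundance. The same quantity of acetate carbon spread through eight times as much fatty acid would add under 0.4 points, and that assumes all the sterol is ergostane. If only a third is, the rise is nearer 0.1 points, which triplicates could well miss. Fatty acids could therefore receive as much acetate as sterols do and still appear unlabelled. Serum may well supply most of their mass, but that would not show that the acetate branch is absent.

I would draw acetate into sterols and mark the fatty acid branch as unresolved. Next, repeat the labelling with a parallel culture in lipid-depleted serum, confirming that it still grows, and compare M+2 and M+4 for each fatty acid individually. Label appearing there would establish the route, although depletion may also induce it. I am confident the present design cannot justify omitting that arrow, and think it more likely than not that it exists.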